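Faint expression of a plasmid in primary blood vessel cells invites the conclusion that too little DNA was added. Yet more helps inconsistently. The cells probably recognise foreign DNA and suppress it, and temporarily inhibiting that defence improves expression. A procedure can thus provoke the very unresponsiveness that it seems to reveal.

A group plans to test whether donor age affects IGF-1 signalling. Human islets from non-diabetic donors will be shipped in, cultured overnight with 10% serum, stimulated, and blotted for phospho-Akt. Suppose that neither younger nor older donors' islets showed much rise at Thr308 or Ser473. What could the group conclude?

Both sets undergo taxing preparation, and a cell's reaction to that can conceal its usual abilities. Isolation and transport stand where DNA delivery stood, although the pathway differs. Two suppressed responses would look alike, so the group could not conclude that age is irrelevant.

Shipped islets can resist insulin and IGF-1 through, in part, chronic mTOR/S6K1 feedback, possibly caused by handling. Because evidence from different laboratories is mixed, test this directly. Compare vehicle, 100 ng/mL IGF-1, the mTOR-damping compound MSDC-0160 (10, 20 or 50 µM), and both for 90 minutes. Recovery at both sites would show that signalling capacity was masked. Then compare ages on that response, stating that it was obtained with sensitizer.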